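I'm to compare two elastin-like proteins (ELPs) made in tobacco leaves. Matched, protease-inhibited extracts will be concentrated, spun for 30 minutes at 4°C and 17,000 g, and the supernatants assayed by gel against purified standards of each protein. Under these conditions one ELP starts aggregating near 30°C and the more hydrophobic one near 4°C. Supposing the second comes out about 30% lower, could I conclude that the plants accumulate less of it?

Unequal staining would be most people's worry, but each protein has its own standards.

I'm less comfortable that I measure only what survives a separation, with one sample comfortably dissolved and the other at the edge of coming out. Identical handling needn't give identical recovery. A substance that has just begun aggregating can leave a convincing amount in solution while losing more with each extra minute of spinning, probably as additional aggregates reach the pellet.

That would selectively lower my hydrophobic ELP. In water, such a protein can lose around a third in half an hour, enough to explain the whole supposed difference. I could be blaming the plant for something the centrifuge did. The evidence is from one construct and says nothing direct about leaf extract, so I can only suspect this until I look.

I'll run unspun extract alongside pellets and supernatants from 2-, 10- and 30-minute spins, correcting for volumes and dilutions. If the spin is responsible, the hydrophobic ELP should build up in the pellet with time, and the gap should shrink or vanish in the totals. Only a difference in the totals would support lower accumulation.

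For preparing the protein afterward, I'll take the shortest cold spin that clears the leaf debris, trying 2 minutes first. That comes ahead of adding urea, because 4 M can move the transition beyond 50°C, where I couldn't conveniently recover the ELP by warming.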